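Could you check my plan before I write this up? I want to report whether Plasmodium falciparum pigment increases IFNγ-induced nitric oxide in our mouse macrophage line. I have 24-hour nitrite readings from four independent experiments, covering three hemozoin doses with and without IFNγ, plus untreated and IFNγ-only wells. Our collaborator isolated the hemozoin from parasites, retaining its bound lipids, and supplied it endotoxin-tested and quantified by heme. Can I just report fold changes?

Yes. Trouble arises when synthetic hemozoin substitutes for natural pigment. Loosely controlled synthesis can yield nanocrystals that roughly triple IFNγ-induced nitric oxide in a mouse line, whereas parasite-sized crystals double it. Natural pigment may itself exceed synthetic material, so substitutes need sizing and direct comparison.

Your pigment came from parasites, so no synthesis could have skewed its size. At each dose, divide nitrite with pigment plus IFNγ by nitrite with IFNγ alone. Report those ratios with confidence intervals across experiments, and show the pigment-only controls alongside them.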